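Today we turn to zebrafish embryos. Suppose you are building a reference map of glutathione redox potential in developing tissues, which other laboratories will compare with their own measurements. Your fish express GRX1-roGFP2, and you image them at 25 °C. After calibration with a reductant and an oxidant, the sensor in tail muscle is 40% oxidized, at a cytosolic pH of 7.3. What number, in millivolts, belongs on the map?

Before calculating anything, ask which protein your midpoint belongs to. Many of you will reach for −280 mV, reasoning that glutaredoxin is a catalyst and catalysts leave equilibria alone. That reasoning works for an enzyme floating nearby. Here the enzyme is attached to the sensor's N-terminus, and attachment can change how stable the sensor's disulfide is. Strain on the barrel is one possible explanation, though it is unproven.

For this fusion, work with about −290 mV. Add 12.85 times the natural logarithm of oxidized over reduced sensor, here 0.40/0.60, which lowers the value by about 5 mV. Then subtract 59.16 times the pH excess over 7, about 18 mV. You arrive at −313 mV.

With the borrowed midpoint you would write −303 mV. Differences between your tissues would survive, but the whole map would be too oxidizing.

The evidence for this shift is still slim, and another linker or orientation may behave differently. So titrate your construct alongside the free sensor when you can, and always print the midpoint and pH you used.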